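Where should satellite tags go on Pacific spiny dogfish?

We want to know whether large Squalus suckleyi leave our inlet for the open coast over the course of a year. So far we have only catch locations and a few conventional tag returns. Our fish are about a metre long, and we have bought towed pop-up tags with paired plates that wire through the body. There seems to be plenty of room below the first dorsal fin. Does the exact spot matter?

It probably matters a great deal. Put the forward wire through the cartilaginous base of the first dorsal spine. In the closely related spurdog, this anchor can last twelve months, whereas wires held only by the thin muscle behind it tend to migrate out after roughly six or seven.

The technique is untested in your species, and even the spurdog evidence is slim, so start with a metre-long carcass. Confirm where the cartilage sits and that a needle can cross it safely above the vertebral column.

When tagging, hold a cushioned plate against either side, forward holes over the root of the spine. Run a hollow needle through the cartilage, which feels tougher than flesh, without striking the hard spine. Add a parallel needle through the muscle at the other holes, then pull the wires across and secure them. Make the tether clear the fin without spare length that could snag.

Treat your first season as a pilot. Look for shifted wires on recaptures, and retrieve early tags, since one that still carries its plates has probably pulled out.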